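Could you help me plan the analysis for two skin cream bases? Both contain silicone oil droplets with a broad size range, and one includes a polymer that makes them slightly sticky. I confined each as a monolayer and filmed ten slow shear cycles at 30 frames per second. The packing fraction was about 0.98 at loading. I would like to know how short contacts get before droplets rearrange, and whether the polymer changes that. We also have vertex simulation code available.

Begin with the polymer-free base. It is tempting to assume its contacts shrink to nothing and to credit any leftover length to stickiness. Yet non-adhesive contacts can also give way suddenly while their flat part is roughly as long as a water junction is wide. That estimate has a narrow basis, just one emulsion system, so establish your own baseline.

1. Follow many rearrangements in each base, recording flat length, junction width and the distance between junction centers.
2. Define the threshold as the start of rapid collapse. Look first near one junction width of flat contact.
3. Film faster and change the shear rate, to see whether the threshold depends on either.
4. Remeasure the packing fraction φ at the equatorial plane in every movie, and compare bases at matched φ. Packing can drift over cycles and can affect yielding more than adhesion does.

Leave the vertex code aside. With ρ droplets per area, the likely cutoff ℓ ≈ 4.4√((1−φ)/ρ) gives ℓ√ρ ≈ 0.6 for your samples, twice the limit for reliable polydisperse simulations.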